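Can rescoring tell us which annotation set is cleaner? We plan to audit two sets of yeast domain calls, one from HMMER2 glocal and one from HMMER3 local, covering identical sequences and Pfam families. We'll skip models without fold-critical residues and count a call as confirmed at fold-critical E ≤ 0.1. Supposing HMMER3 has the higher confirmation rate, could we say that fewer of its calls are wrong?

Best answer. People will ask whether the sets cover different families, but you have matched those.

Look instead at the assumption that your audit catches errors equally well from both sources. When a test reuses the evidence on which candidates were chosen, a source that selects harder on that evidence can produce errors that are harder to catch.

Your audit reuses part of the alignment score. It can be expected to "confirm" around eight in ten wrong-superfamily calls from HMMER3, but five in ten from HMMER2, with HMMER3's prefiltering a probable contributor. Two equally contaminated sets could thus give just the result you describe, and you would wrongly declare a winner.

The audit needs a separately calibrated threshold for each program, with HMMER3's around 100 to 1,000 times lower. Run SCOP sequences through each original search setup, and collect hits to models outside the correct superfamily. Find the fold-critical cutoffs passing 1% of each collection, using 1e-6 for HMMER2 and 1e-9 for HMMER3 only as tentative guides. Measure how many true hits those retain in held-out superfamilies, then compare your yeast sets, giving counts and sensitivity beside the percentages.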